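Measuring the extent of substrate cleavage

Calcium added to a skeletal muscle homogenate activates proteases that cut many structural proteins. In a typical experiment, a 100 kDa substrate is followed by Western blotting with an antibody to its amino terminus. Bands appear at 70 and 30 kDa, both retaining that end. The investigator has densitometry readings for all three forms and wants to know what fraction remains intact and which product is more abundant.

Dividing each band by the lane total assumes that every form gives equal signal per molecule. A shared epitope does not guarantee this, even after denaturation. Depending on the antibody, short forms may be underrepresented or overrepresented, and a plentiful product may be invisible. How widely this occurs is not established, so each antibody needs an independent check.

Prepare partial digests of purified substrate, confirm the bands by mass spectrometry, and divide each digest between a Coomassie gel and a blot. Keep both signals linear. For each form, stain intensity divided by sequence-calculated mass approximates its molar amount. Blot intensity divided by that amount is its response factor.

Next, divide every homogenate band by its own factor and express it as a share of the corrected total. Verify that this reproduces the stained composition of a separate digest, and that the factors hold when digest is added to denatured homogenate.

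Factors that agree within error justify raw fractions. A barely detectable product calls for another antibody. Without calibration, compare each band only with itself across treatments.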